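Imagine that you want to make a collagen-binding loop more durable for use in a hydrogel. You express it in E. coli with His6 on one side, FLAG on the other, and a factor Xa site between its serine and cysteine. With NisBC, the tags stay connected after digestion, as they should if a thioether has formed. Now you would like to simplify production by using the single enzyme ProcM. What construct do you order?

Most of you would attach the ProcM leader and leave the rest alone. After all, ProcM handles many different natural cores. But think about what the enzyme meets downstream of that leader. It meets your loop, your linkers and your tags, and all of them are substrate. FLAG puts a dense, acidic patch beside the ring. NisBC can cyclize such a peptide well while ProcM yields no detectable ring.

So order a version with the more neutral HA in place of FLAG, and run the two together. Capture through His6, detect the other tag, and express the digested signal as a percentage of the mock-digested signal. For background, omit the enzyme and, separately, change each ring-forming residue to alanine. If HA lifts resistance above those controls, keep it. If neither version works, try a natural ProcM substrate before redesigning your loop.

The evidence here is narrow, and charge is only the suspected cause. That is why you compare tags directly, and why you reconsider them every time you change synthetase.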